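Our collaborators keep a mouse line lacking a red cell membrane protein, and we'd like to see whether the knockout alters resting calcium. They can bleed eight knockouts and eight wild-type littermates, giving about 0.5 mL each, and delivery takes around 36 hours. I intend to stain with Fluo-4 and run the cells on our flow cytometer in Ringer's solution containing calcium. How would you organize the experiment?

Above all, have the blood drawn into citrate-phosphate-dextrose-adenine (CPDA) and kept at 4°C throughout. Preserve the normal ratio, which is 70 µL per 0.5 mL of blood, and insulate these small tubes against freezing.

Heparin at room temperature is tempting because calcium stays available, but starving cells turn leaky, raising the signal in both genotypes. EDTA without cooling fails too. Nourishment and membrane condition seem to outweigh chelation, which hardly shifts fresh fluorescence. Human cells keep their baseline for about 72 hours with either cold or CPDA.

Pack the littermates together. Measure hemolysis on receipt, since fragile knockout cells could vanish. Wash and stain in Ringer's with glucose and calcium, find when the signal flattens after calcium is restored, and acquire every sample at that time.

This advice comes from limited human microscopy, with mixed findings elsewhere, so both mice and cytometry need checking. Ask your collaborators to measure both genotypes fresh and over three days of refrigeration with intermittent shaking. Normalize to each animal's fresh value. Unless drift is small against the expected knockout effect, run the experiment there.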